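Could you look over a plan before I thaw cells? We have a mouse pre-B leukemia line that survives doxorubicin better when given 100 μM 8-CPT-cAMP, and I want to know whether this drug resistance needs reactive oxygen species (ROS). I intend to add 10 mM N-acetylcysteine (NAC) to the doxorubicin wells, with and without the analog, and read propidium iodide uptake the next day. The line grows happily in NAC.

Replace the NAC with ascorbate. Healthy growth in NAC says little about what happens once 8-CPT-cAMP joins it. In human B-cell precursor leukemia cells, that pair causes heavy apoptosis without any DNA-damaging treatment, which you would mistake for reversed resistance. The killing appears unrelated to scavenging, since ascorbate removes ROS without causing it. Whether mouse cells react the same way is uncertain, so check your line.

1. Leave out doxorubicin at first, and compare vehicle, analog, 100 μM ascorbate and both at 24 hours. If the pair kills clearly more than either alone, choose another scavenger. Background subtraction will not fix it.
2. Repeat those groups with and without doxorubicin, giving ascorbate an hour before the analog.
3. Verify with CellROX Green that ascorbate lowers ROS under your treatment.
4. For each group, calculate drug-specific killing as 1 − (viability with doxorubicin / matched viability without it). Protection is the amount by which the analog lowers this value.

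If protection shrinks along with ROS, confirm with a second compatible scavenger. If it survives the fall in ROS, dependence is unlikely.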